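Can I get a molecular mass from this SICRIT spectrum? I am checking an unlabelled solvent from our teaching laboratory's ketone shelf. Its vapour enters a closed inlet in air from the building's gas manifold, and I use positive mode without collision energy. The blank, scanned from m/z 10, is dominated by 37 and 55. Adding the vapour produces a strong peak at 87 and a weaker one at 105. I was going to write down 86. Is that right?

The telling detail is your blank. Peaks at 37 and 55 are H₃O⁺ carrying one and two water molecules, so your source has enough moisture for soft protonation. Yes, write down 86.

Closed inlets cause trouble when their gas contains only a few ppm of water. The blank then shows 29 with 30 and 32. The ion at 29, probably N₂H⁺, transfers a proton so energetically that small ketones fall apart even with the collision energy off. Subtracting one from the tallest peak would then give a false molecular mass. Your water clusters show that this does not apply, so keep the setup as it is.

Assign 87 to MH⁺ and subtract one for the proton. The peak at 105 lies 18 higher and fits its hydrate. Although 55 can be a ketone fragment, yours is already present in the blank alongside 37.

A mass of 86 fits a five-carbon ketone. To identify the isomer before relabelling the bottle, compare its gas chromatographic retention time or product-ion spectrum with standards.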